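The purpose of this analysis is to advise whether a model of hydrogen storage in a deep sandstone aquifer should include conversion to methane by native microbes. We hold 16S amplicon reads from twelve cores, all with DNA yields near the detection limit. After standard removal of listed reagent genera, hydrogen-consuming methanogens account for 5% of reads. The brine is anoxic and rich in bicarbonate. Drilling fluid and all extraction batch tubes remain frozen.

The recommendation depends on whether the methanogens came from the aquifer, so we will test that first. Methanogens can occur in extraction blanks, and lists built mainly from bacterial surveys miss them. Favorable brine chemistry does not identify their source. Nor does their share: removing a fraction f of reads inflates the rest by 1/(1 − f), and no safe abundance cutoff is established.

We will sequence drilling fluid, extraction blanks, and no-template controls with every primer set used on the cores, confirming archaeal coverage and proceeding even without visible product. We will compare counts and prevalence of exact methanogen variants before filtering. Matches to laboratory blanks will suggest laboratory contamination, while matches only to drilling fluid will suggest introduction during coring. Overlaps will be checked for leakage from samples, and key variants will be verified by independent extraction.

Variants recurring in cores and absent from controls will support including methanogenesis, although they will not supply a rate. Otherwise, we will model storage with and without it and state that native methanogens remain unconfirmed.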